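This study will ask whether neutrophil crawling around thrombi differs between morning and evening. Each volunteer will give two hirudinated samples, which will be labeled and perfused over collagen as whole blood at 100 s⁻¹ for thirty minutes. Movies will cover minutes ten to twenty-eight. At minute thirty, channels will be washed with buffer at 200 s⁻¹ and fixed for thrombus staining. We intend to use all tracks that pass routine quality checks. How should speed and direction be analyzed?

Washing at 200 s⁻¹ or stopping flow distorts this assay when cells are tracked afterward, since healthy neutrophils then slow down and lose their upstream bias. Here the last frame precedes the wash by two minutes. Every track will come from flowing whole blood, and the later wash cannot alter it. No wash control or correction is needed.

We will calculate speed, angle to the flow and distance to the nearest thrombus for each track, taking thrombus outlines from the live images. Distances will be compared with random tracks matched in length and speed. Volunteers without clear proximity will be retained, since some healthy donors do not show it.

An analyst blinded to collection time will apply the same quality criteria to every movie. Each measure will be summarized per sample, and evening-minus-morning differences will be reported with confidence intervals, using the volunteer as the unit of analysis. Fixed images will be analyzed separately as endpoint data.

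We will keep the scheduled wash and include all qualifying tracks in the paired comparison.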